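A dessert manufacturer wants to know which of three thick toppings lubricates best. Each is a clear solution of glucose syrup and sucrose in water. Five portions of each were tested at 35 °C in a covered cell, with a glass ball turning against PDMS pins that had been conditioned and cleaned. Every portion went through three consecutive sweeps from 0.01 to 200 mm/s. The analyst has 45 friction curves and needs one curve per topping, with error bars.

The right average follows from what contributes to a reading. At a given speed, write the friction coefficient of portion i in sweep k as

μ(i,k) = m + a(i) − b(k) + e(i,k).

Here m is the friction of the intact product, a is the offset of that loading, e is noise, and b is the reduction caused by earlier sweeps altering the sample. By definition, b(1) = 0.

Averaging shrinks the random terms but leaves b. The mean of three sweeps therefore estimates m − [b(2) + b(3)]/3.

In an emulsion such as cheese spread, sliding appears to merge fat droplets into a lasting film. This makes b positive and dependent on the recipe, so one would estimate m from first sweeps of fresh portions only.

These toppings, however, are sugars dissolved in water. They have no droplets to merge and no fat to deposit, so that contribution to b is zero. All three sweeps estimate m, and the ordinary average is correct.

1. Plot each portion's sweeps together as a routine check for faults such as an unsteady load or drying.
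2. At each speed, calculate the portion mean, x(i) = [μ(i,1) + μ(i,2) + μ(i,3)]/3.
3. Calculate the topping mean, M = Σx(i)/5, and plot it against speed on a logarithmic axis. This is its Stribeck curve.
4. Use s = √[Σ(x(i) − M)²/4] for the error bars. Sweeps of one portion share a(i), so there are five replicates.
5. Compare the toppings at speeds chosen beforehand, including some within 2–200 mm/s, the range proposed for eating. The standard error of a difference between toppings A and B is √[(sA² + sB²)/5].

The topping with the lowest M lubricates best at that speed, provided that the gap is large compared with its uncertainty.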